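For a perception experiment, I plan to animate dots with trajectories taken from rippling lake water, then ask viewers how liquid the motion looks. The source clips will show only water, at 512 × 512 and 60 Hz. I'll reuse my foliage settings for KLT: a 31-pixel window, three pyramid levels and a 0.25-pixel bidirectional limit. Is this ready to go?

You are moving from things with stable identities to a pattern whose parts resemble each other and continually change. Small-patch matching can go astray on such material, probably by latching on to a similar part elsewhere.

Each switch between ripples would become a darting dot in your display. Viewers would be rating tracker errors, and you might conclude that jerkiness is a cue for liquid.

Retune before making the stimuli. Your defaults can produce large false jumps on water, and the fix is a far larger window, despite the appeal of keeping things local. Start at 129 × 129 with one pyramid level. Open the bidirectional limit to about 8 pixels too, or most trajectories may be rejected. These values are approximate, so play the dots over the original movie, and use a smaller window only if darting stays just as rare.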